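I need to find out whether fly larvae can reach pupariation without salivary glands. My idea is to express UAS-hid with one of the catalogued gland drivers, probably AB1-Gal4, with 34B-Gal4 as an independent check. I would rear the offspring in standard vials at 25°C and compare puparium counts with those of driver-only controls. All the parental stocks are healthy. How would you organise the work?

A quick reading of those crosses would wrongly declare the glands essential for larval life. Expect no survivors when AB1, 34B, C147 or T155 drives hid. Agreement between two lines would mislead you, because both probably kill vital cells elsewhere, although that explanation is inferred from the deaths. Glandless larvae can pupariate on soft food.

Build the experiment around GawB-derived hsp70-Gal4, which is active in the glands throughout larval life without any heat shock. First cross it to UAS-nuclear-GFP and check that fluorescence is confined to the glands in every instar. Then cross it to a stock carrying both UAS-hid and the reporter. Maintain 25°C from egg laying onward, and never let handling temperatures reach 30°C, as heat stress can activate the driver throughout the body.

Feed all groups fresh paste made from roughly equal parts dry yeast and water, kept moist. Glands should be undetectable with hid and obvious without it. Survival rates are not established, so count hatchlings and puparia in a pilot before choosing your sample size.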